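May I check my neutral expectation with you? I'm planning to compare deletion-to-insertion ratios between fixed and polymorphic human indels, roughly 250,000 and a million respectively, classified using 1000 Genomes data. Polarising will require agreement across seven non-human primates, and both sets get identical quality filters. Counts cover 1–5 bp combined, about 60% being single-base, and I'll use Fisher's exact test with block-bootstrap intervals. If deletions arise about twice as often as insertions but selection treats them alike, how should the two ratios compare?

My first thought is that both ratios should be about 2:1. Mutation supplies twice as many deletions, and if selection treats the two types alike, they have the same chance of being seen as polymorphisms and the same chance of fixing. The difference in set size only affects precision.

Could pooling the lengths upset that? The deletion bias may well differ between single-base and longer events, so a different length mix in the two sets could shift the pooled ratio. But something would have to change that mix. Under neutrality, every length has the same fixation probability, so both sets inherit the same mix, and your shared filters and polarisation rule give little reason to expect a large departure.

Even if selection removed longer indels of both types a little faster, the effect would be slight. As a rough illustration, take ratios of 1.7 for single-base events and 2.6 for the rest. Raising the single-base share from 60% to 65% moves the pooled ratio only from 2.00 to about 1.96. Your counts could just detect that, but it would be a very small departure, and it needs length-dependent selection that a neutral model doesn't contain.

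So your expectation holds. You should get roughly 167,000 deletions to 83,000 insertions among fixed indels and 667,000 to 333,000 among polymorphic ones, giving an odds ratio close to 1.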